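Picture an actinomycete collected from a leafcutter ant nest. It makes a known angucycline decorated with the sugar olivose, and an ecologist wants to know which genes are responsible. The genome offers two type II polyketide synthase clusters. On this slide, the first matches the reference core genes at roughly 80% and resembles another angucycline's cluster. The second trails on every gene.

Those scores mainly measure ancestry, so the loser may be our producer. Follow the sugar. Search the genome by tblastn with characterized olivose enzymes, and look for a complete set near a glycosyltransferase. If only the second cluster has them, alongside a complete minimal synthase, hypothesize that it makes everything, backbone included. You need no job for the first cluster. Labs report mixed experience with this clue, so check it yourself: knock out the second ketosynthase, look for loss of the compound, and restore production by complementation.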